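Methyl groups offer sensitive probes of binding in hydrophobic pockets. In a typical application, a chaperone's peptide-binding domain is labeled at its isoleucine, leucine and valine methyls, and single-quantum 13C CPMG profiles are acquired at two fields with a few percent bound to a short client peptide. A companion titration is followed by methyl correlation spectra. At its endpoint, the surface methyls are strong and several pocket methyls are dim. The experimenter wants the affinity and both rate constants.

Dim signals from a nearly saturated pocket suggest that the client exchanges among bound arrangements. For carbon as for nitrogen, this motion adds to the bound state's R2. A model with a single R2 can accommodate the addition by reducing the bound fraction, pB, so it overestimates Kd while still reproducing the shift differences. An order of magnitude is possible, although the evidence is too narrow to call that typical.

The remedy is to supply the population independently. After allowing for residual free-bound broadening at the endpoint, determine Kd from fast-exchanging methyls or lineshapes under matching conditions. For total site and peptide concentrations P and L, set S = P + L + Kd and hold pB at [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations with separate free and bound R2 values per methyl and field, one |Δω| per methyl, and a global kex. Then koff = (1 − pB)kex and kon = koff/Kd.

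Repeat across the input uncertainties, confirm that high bound R2 values coincide with the dim methyls, and report the conventional koff alongside the constrained one.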